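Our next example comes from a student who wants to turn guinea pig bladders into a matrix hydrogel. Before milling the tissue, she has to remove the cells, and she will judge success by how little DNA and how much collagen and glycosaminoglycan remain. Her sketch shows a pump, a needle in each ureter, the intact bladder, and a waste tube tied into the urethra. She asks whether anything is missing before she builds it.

She needs a bigger exit. Have her snip off the apex and let detergent run straight out, enlarging the hole if the organ swells. You might think inflation would drive detergent into the wall and clean it better. Yet a filled rat bladder retains two to three times as much DNA and loses much of the very matrix she wants for her gel. That is not established for guinea pigs, so she should pilot her flow and timing, assaying against untreated tissue. She is milling the organ anyway, and gains nothing by keeping it whole.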